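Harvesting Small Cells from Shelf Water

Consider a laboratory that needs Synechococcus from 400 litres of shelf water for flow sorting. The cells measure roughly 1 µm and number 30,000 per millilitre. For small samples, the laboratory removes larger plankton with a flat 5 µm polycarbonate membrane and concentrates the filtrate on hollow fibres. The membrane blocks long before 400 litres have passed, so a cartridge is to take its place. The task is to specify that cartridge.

Ratings cannot be carried from one type of filter to another. A track-etched membrane is a thin sheet pierced by separate holes, through which small cells pass readily. A fibrous medium offers winding paths along which cells far below the stated rating can be caught.

A seemingly generous margin of twenty cell diameters is therefore unsafe. Polymer cartridges rated at 20 µm, whether spun-bonded or pleated, may leave only about three cells in five to be harvested. Going coarser matters much more than pleating. The appropriate first candidate is 35 µm pleated polypropylene, which can deliver nearly all the cells, as a 5 µm membrane does.

The final choice rests on measurement. A culture is diluted in seawater medium and pumped through the complete apparatus at working flow, with replicate runs for every candidate and for the original membrane. Input and concentrate are counted by flow cytometry, and recovery is calculated as

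R = (recovered concentration × recovered volume) / (input concentration × input volume).

Because R includes losses in the concentrator, each cartridge is judged by R(cartridge) / R(membrane). A quotient close to one is acceptable, while a clear shortfall calls for a coarser rating. The comparison is then repeated with the full 400 litres of shelf water, since a loaded filter may retain cells differently from a clean one. Bulk purchase comes last.

The price of high recovery is a more mixed concentrate. Purity must come from the subsequent sort, and the cartridge alone cannot define a sharp size class. Nor is 35 µm a universal threshold. Support for it is limited to a narrow range of products and cells, and woven screens, larger organisms and particle-attached populations each need their own assessment.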